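If the positive control works, a signalling researcher will usually trust a negative result. Yet cells deprived of serum before an assay can respond well to added growth factor while no longer stimulating themselves, probably because their own supply has dwindled. More generally, good detection cannot show that living cells came through their preparation unchanged.

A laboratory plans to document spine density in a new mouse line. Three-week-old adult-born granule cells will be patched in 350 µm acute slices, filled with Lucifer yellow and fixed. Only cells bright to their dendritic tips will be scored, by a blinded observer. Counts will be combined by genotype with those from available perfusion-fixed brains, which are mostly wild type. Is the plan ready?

Some of these cells face considerable interference before fixation, and the quality check tests only visibility. Slicing and filling stand where serum withdrawal stood, and brightness is the reassuring control. Filled young granule cells can show about 45% lower density than perfused ones, possibly because recently formed spines pull back. With a larger share of filled cells, the new line could acquire a spurious defect.

The analysis needs changing first. Expect lower counts from even the brightest fills, without extrapolating from CA1, where slicing adds spines. Never pool the preparations. Include both genotypes in each, match cell age and dendritic layer, and hold slice and filling times constant. Then report a genotype ratio for each preparation, since a roughly proportional loss preserves ratios better than densities.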